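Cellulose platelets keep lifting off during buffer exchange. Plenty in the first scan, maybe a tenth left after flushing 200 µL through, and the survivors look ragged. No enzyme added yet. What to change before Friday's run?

The platelets are probably held too weakly to survive the flow, so I'd change how you attach them and flush more gently. If you're adsorbing from suspension onto bare mica, cellulose has little to grip. Coat it with 0.01% poly-L-lysine for five minutes and rinse well, or use aminosilane mica. These work best on negatively charged platelets. Allow 30 minutes for adsorption, then rinse before mounting so that loose material leaves early.

Replace the single flush with additions and withdrawals of about 20 µL, away from the tip, or pump at 10 to 20 µL per minute. Retract the tip first and keep the surface covered. Use degassed, room temperature buffer and primed tubing, because a passing bubble or meniscus can strip the surface and tear what remains. Deposit in the running buffer if you can, as a change in salt or pH can also release them.

Before Friday, do an enzyme-free rehearsal. Scan one area three times without flow. If platelets fray or vanish, the tip is contributing, so reduce the force and use a soft probe near 0.1 N/m. Then flush with identical buffer and check both that area and an unscanned one. Losses in both point to flow or bubbles, whereas losses only where you scanned point to tip damage. If they survive until you introduce a different buffer, its composition is responsible.

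If they still lift, or your platelets are uncharged, try drying them on. For enzymatically made cello-oligomer sheets, spread 60 µL at about 4 mg/mL in water on 1 cm² of freshly cleaved, bare mica, air-dry for 16 hours, rinse with water and rehydrate in buffer for 30 minutes. Rehearse the flush on this too, as it may not hold under flow, and bear in mind that drying may alter enzyme access. Fresh graphite is another option for native nanocrystals, though it can carry nanobubbles. Synthetic sheets can look soft and round on it even at a plausible height, so check their outlines against mica before switching. You can also avoid flushing altogether by adding 5 to 10 µL of concentrated enzyme in matching buffer to the drop.

On Friday, record a mock addition and 20 minutes of stable images first. Ragged edges and disappearing platelets look just like digestion, so you'll need that baseline, particularly as charged coatings can also bind enzyme.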